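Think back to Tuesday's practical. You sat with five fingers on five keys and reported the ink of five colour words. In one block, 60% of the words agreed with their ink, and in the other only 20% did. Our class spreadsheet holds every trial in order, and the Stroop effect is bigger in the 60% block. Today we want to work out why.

Suppose you see PURPLE in orange and press the orange key. Four trials later, PURPLE returns, and so does your memory of pressing orange. If orange is right again, you are quick. Adjusting for the previous trial, the obvious precaution, misses this completely.

How often does that memory help? In our 60% block, it helps on 60% of congruent trials but only 10% of incongruent ones, because the other 40% is split among four inks. In our 20% block, it helps on 20% of each. So half of whatever time it saves turns up as a block difference in the Stroop effect.

Take the untrimmed spreadsheet and find each word's last appearance for that student and block. Write +0.5 if the key pressed then is needed now, and −0.5 otherwise. Drop first appearances and trials with errors then, now or one trial back. Fit a multilevel congruency-by-block model, then add your column.

If the interaction goes, one remembered episode is enough, without sustained control or accumulated learning. Not every lab finds this, so test it tonight.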